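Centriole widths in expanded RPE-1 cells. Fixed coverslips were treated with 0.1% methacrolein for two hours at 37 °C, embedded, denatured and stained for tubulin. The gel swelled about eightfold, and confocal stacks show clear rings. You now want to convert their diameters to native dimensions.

Prepare new coverslips before converting anything. Hours in methacrolein restrict centriole expansion, probably through overfixation. The rings may enlarge only fivefold in an eightfold gel, so dividing by eight makes them about 40% too narrow.

1. Anchor in 0.1% (v/v) methacrolein at 37 °C for only 7–10 minutes, separately from gelation. Even 20 minutes costs about 15% of the diameter.
2. Drain immediately and give three 5-minute PBS washes.
3. Polymerize for 1 hour at 37 °C in PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
4. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. Wash, expand, stain and re-expand.
5. Divide the mean diameter of about 20 end-on rings by an independent native diameter for the same marker. This should equal the measured gel factor.

The timing rests on limited centriole evidence. If the factors differ, try 3, 7, 10 and 20 minutes before changing denaturation.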